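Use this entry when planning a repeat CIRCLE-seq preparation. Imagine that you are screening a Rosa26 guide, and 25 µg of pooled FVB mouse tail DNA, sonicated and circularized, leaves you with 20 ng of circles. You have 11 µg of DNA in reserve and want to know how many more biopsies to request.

Scaling up would wrongly suggest that you need over 300 µg, when yield depends heavily on the fragmentation workflow.

1. Switch to enzymatic fragmentation with KAPA HyperPlus, because as little as about 3.5 µg of tail DNA then supplies a reaction.
2. Digest 3.5 µg to about 300 bp, prepare circles and quantify them, since cleavage requires 250 ng.
3. If short, inspect fragment size and ligation to catch faults, then divide 250 ng by the fraction recovered to find your input.
4. Work from your reserve before requesting biopsies, as this avoids needless sampling.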